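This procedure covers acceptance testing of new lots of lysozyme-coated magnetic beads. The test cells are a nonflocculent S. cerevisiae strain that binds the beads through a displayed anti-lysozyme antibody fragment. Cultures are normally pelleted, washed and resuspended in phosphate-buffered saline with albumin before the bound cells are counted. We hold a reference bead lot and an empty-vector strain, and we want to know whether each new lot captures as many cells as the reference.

Centrifugation inflates initial binding when yeast attach through a force-activated adhesin such as Als5p, and that matters when the aim is to measure adhesion as it was in culture. These cells attach through an ordinary antibody fragment, which has no such activation mechanism. Wash them as usual.

1. Grow and induce enough cells to test both lots together. Display levels vary between cultures, so the lots must share one suspension.

2. Pellet at 3,000 × g for three minutes, wash once, and resuspend in the assay buffer. This removes spent medium and any shed antibody fragment that could compete for the beads.

3. Mix until the suspension is even, vortexing briefly if necessary, and adjust it to the usual density. Clumps would make the counts erratic.

4. Dispense 1 mL per tube, in triplicate for each lot. Prepare matching empty-vector tubes, which reveal nonspecific sticking.

5. Add about one bead per ten cells, using equal bead numbers for both lots. Otherwise a difference in stock concentration could pass for a difference in coating.

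6. Shake all tubes together at 170 rpm for the same length of time, because capture depends on how often cells meet beads.

7. Collect the beads on a magnet and wash once gently. This clears free cells while retaining bound ones.

8. Release the cells in 1 M NaOH for twenty minutes, wearing gloves and eye protection. Remove the beads, which scatter light, and convert OD600 to cell number with the lab's calibration.

9. Subtract each lot's empty-vector count, then divide the new lot's mean by the reference mean. Repeat with a second culture to check reproducibility, and accept the lot if both its ratio and its background meet the lab's limits.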